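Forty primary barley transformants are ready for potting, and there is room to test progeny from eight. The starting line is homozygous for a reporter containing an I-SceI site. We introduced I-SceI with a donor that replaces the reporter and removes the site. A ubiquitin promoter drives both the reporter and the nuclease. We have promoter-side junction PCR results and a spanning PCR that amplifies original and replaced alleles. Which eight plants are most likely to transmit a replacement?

Start with how a junction band arises. It requires only two primer sites on one molecule. Because the transferred DNA contains the target's promoter, it can recombine with itself or another copy, form the junction and integrate anywhere. That molecule really exists, so template-switching controls cannot expose it.

Next consider the digest, which counts surviving sites. Half cutting could mean one replaced allele, but also one allele mutated by end joining, or altered tissue that never forms gametes. The apparently perfect heterozygote therefore often transmits no replacement.

Finally, consider inheritance. Strong, early cutting favours replacement in the cells that found the germline, and probably hits the other allele too. A promising plant may thus have one replaced allele, one mutated allele and nothing left to cut. If one side of the replacement was end joined, its junction may also be too long.

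The procedure follows from this.

1. Map the primers against the entire transferred DNA, including the nuclease cassette.
2. Digest the spanning products beside a starting-line control that cuts completely. Score cut signal divided by total signal as roughly 0, 50, 75 or 100%.
3. Record every junction size, keeping oversized bands.
4. Fill the eight places with fully resistant plants showing any junction, then with half-cut plants. Rank the rest last.
5. Self each plant. A quarter of a nonchimeric heterozygote's offspring are replacement homozygotes, so the chance of at least one among n is 1 − 0.75^n. Twelve gives 97%. Sow more if you suspect chimerism.
6. Use an original-allele PCR to find offspring lacking that allele but retaining the junction. Check by size or sequencing that their spanning product is solely donor-derived. An independently segregating junction lies elsewhere.
7. Verify both ends by DNA blotting and long-range PCR.

End joining alone can destroy both sites, and this ranking rests on very few events, with nuclease activity inferred. Let the progeny decide.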